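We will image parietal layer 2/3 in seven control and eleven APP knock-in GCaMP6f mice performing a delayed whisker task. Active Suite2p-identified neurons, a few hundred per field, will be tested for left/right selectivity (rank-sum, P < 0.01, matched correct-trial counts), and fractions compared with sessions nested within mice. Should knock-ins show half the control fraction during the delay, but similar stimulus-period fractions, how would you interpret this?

One concern is that the genotypes may yield different numbers of detected neurons. A fraction already accounts for that, however. Each neuron is tested separately, so finding fewer cells makes the estimate noisier without shifting its expected value, and a few hundred per field is adequate. Bias would require a difference in which cells are included. For example, extra hyperactive but untuned neurons could dilute the knock-in fraction, but they would have to roughly double the denominator, and would halve the stimulus-period fraction too. The similar stimulus fractions argue against this.

Lower detection power in knock-ins is another possibility. Matching correct-trial counts removes the most obvious cause, namely that poorer performers supply fewer usable trials. Noisier fluorescence could still cost weak delay responses more than strong sensory ones, but a loss large enough to halve one fraction would probably also push marginal stimulus-selective cells below threshold. It is therefore an unlikely main explanation. The roughly 1% of cells passing by chance applies to both groups and would, if anything, slightly shrink the proportional difference.

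The best interpretation is that a smaller share of active parietal layer 2/3 neurons carries detectable left/right information during the delay in APP knock-in mice, while stimulus-period selectivity is comparatively preserved. Provided the nested analysis supports the difference across mice, this points to impaired maintenance of trial information after the stimulus ends, rather than a general failure of sensory encoding or imaging. On correct trials, stimulus side and upcoming response go together, so the weakened signal could be sensory memory or motor preparation. The result also leaves open whether the deficit arises locally or is inherited from connected regions.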